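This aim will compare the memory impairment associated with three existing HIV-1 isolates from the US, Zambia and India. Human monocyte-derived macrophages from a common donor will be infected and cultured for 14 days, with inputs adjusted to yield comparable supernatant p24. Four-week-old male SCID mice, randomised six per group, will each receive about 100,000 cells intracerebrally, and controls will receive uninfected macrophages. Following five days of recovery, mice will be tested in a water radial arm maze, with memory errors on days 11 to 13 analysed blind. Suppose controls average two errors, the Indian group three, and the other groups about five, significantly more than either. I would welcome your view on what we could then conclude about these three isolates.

I'll start with what enters the brain besides infected macrophages. The virus stocks bring spent medium, cytokines and possibly traces of endotoxin, any of which could activate the cells. To produce this pattern, though, those passengers would have to differ between stocks and keep acting through two weeks of culture, medium changes and washing, then well over a week in the mouse. With ordinarily clean stocks, I find that unlikely. Serum, plastic and injection buffer also affect macrophages, but the uninfected cells meet them all.

Next I wonder about lifting the cells and passing them through a needle. Macrophages cling tightly, and infected, fused cells can be fragile, so equal supernatant p24 needn't mean identical grafts. The Indian graft would have to be substantially poorer to explain the loss of two thirds of the excess errors. With one donor, matched output and a common harvest, I have no particular reason to expect that. Viability at injection and staining for human macrophages and p24 in the brains would document it.

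Then I consider the anaesthetic, needle track and water. Each can affect performance, but controls share them, and the scored days come well after surgery. Sickness could slow swimming, yet counting wrong arm entries is much less sensitive to speed than timing escapes. I'd only worry if the affected mice visibly struggled to swim or find a marked platform.

I would therefore conclude that, at comparable p24 output in this model, macrophages carrying the US and Zambian isolates cause greater memory impairment than those carrying the Indian isolate or no virus. Three errors against two, with six mice per group, leaves open whether the Indian isolate causes a mild deficit. The ranking applies to these three isolates in this donor's cells, and doesn't identify a responsible gene or establish a regional or clade-wide difference.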